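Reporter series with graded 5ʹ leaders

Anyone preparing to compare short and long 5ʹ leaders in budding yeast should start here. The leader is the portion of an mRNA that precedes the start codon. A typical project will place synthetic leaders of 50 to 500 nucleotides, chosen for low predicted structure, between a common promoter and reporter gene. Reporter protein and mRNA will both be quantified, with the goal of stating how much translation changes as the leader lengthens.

1. Exclude known repressive cytosine-rich motifs while minimizing pairing, and use the same first 50 nucleotides throughout. These choices matter most. Together they give about a twofold decline from 50 to 500 nucleotides in budding yeast, whereas minimizing folding alone and cutting back from the cap gives about eightfold. The smaller decline holds in both mating types, though neither number is assured outside the one reporter and laboratory background where it is known.

2. Add length at the leader's 3ʹ end in blocks of 50 nucleotides, retaining the immediate start codon context. Ribosomes then meet the same sequence where they load and where they initiate.

3. Search every finished leader, including its junctions, for the excluded motifs and upstream start codons. Repeat the folding prediction with the entire mRNA. Assembly can introduce unwanted sites and pairing partners.

4. Record base composition, motif counts and adenine-rich tracts for each length. Those tracts can enhance translation a little, so their accumulation might disguise a cost.

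5. Design a second motif-free leader of the maximum length independently, reusing only the first 50 nucleotides and start codon context. Compare protein per mRNA between the two. Adding length always adds sequence, so even a shallow curve needs this control.

6. If the outputs differ, rebuild the series and return to step 5, because sequence is contributing. If the weaker leader is the more cytosine-rich, try a rule against adjacent cytosines first. The rule eliminates the suspect motifs, but it is not a validated remedy and could push adenine up. Test any accused motif by changing it alone, since a full redesign changes too much to identify a cause.

7. If the outputs match, vary their common biases, such as adenine richness, at fixed length. Two leaders can agree because they have the same bias. Redesign if output shifts, and otherwise enter the decline in your results as a length effect for that reporter and strain.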